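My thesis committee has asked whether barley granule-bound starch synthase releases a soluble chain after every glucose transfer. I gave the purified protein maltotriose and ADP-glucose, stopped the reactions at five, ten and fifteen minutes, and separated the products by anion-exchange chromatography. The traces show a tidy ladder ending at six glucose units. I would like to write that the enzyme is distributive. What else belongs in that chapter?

Your ladder ends before the lengths that matter most. With this enzyme, expect stepwise growth through a degree of polymerization (DP) of six, a buildup at DP7, and apparently processive extension from about DP8, where activity is around three times higher. Switching to DP7 alone would settle little, since its faster-reacting products can imitate processivity.

The chapter needs a DP9 time course next to a much longer maltotriose one. Use 5 mM acceptor and 7.5 mM ADP-glucose. At 1 mg/mL enzyme, allow roughly an hour for the long acceptor and six for the short, sampling early and often. Exclude anything collected after the donor runs out.

Also determine each available length's relative rate, k, at one subsaturating molarity. Integrating dc(n)/dt = k(n−1)c(n−1) − k(n)c(n) then gives the concentrations expected if every transfer ends in release. Overlay these on both datasets at the same glucose incorporation.

An extra tail while DP9 still exceeds DP10 suggests processivity. Check that the multiply extended share of products stays positive when extrapolated to zero conversion. Give a conclusion for each length, noting that profiles show retention only indirectly.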